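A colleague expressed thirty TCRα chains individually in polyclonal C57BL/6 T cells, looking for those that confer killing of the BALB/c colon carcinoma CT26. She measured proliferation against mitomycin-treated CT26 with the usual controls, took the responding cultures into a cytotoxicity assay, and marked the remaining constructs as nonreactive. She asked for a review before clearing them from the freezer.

She should keep those constructs. T cells can kill without detectably proliferating, so her screen may have rejected roughly half the useful chains. She should rescreen all thirty against CT26 and, in parallel, mitomycin-treated BALB/c splenocytes, which share its MHC haplotype, with syngeneic controls for each. Any chain passing either assay should advance. Specific CT26 killing then settles the matter, since splenocytes can display antigens the tumor lacks. The size of the loss is poorly established, so she should count splenocyte-only killers and also test some chains that fail both assays.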